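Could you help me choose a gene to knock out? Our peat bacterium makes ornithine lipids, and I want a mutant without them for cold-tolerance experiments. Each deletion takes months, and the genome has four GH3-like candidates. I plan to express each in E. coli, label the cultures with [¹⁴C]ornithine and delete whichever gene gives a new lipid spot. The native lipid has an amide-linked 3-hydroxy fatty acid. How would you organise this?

Screening living cultures is customary, but it could discard your gene. Singulisphaera OlsH, a GH3-like enzyme, is clearly active in supplemented lysate yet can make nothing detectable in E. coli, although that negative is thinly documented. Yours may behave similarly, so test lysates alongside your cultures.

Supply each lysate, and an empty-vector control, with fatty acid, labelled ornithine, ATP and Mg²⁺. Run palmitate and your expected hydroxy acid separately, because the hydroxy acid can give a far weaker signal. Look for labelled lipid by thin-layer chromatography, and prioritise for deletion any gene that gives control-free product with either acid.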